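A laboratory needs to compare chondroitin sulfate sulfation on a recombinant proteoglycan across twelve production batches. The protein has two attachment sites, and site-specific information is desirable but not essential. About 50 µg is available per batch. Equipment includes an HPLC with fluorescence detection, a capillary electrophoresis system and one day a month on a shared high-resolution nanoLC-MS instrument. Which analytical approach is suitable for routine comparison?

Use chondroitinase ABC digestion followed by fluorescent labeling and HPLC disaccharide analysis. It is quantitative, separates 4-sulfated from 6-sulfated isomers, needs only a few micrograms and runs on equipment that is always available. It averages the two attachment sites, which is acceptable when site information is optional.

Exchange each batch into 50 mM ammonium acetate, pH 8, and digest triplicate 3 µg portions with about 10 mU of enzyme each, overnight at 37 °C. Dry the digests and label with 0.35 M 2-aminobenzamide and 1 M sodium cyanoborohydride in 30% acetic acid in DMSO for 2 hours at 65 °C, working in a fume hood. Remove excess dye, then separate on an amine-bonded silica column with a gradient of roughly 16 to 800 mM sodium dihydrogen phosphate over 60 minutes. Detect with excitation at 330 nm and emission at 420 nm.

Label disaccharide standards alongside the samples, because responses differ between species. Report the mole percentage of each disaccharide, sulfates per disaccharide and total disaccharide per microgram of protein. Include a blank and an aliquoted reference batch in every run, and establish repeatability on that reference before setting acceptance limits. Confirm once that doubling the enzyme does not increase the yield, since incomplete digestion can mimic a batch difference.

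Capillary electrophoresis of AMAC-labeled disaccharides is a good alternative if the system has laser-induced fluorescence detection and speed matters, although migration times tend to drift more. AMAC labeling also suits reversed-phase HPLC if only a C18 column is available.

Save the monthly nanoLC-MS day for glycopeptide analysis of the reference and any outlying batches, retaining about 20 µg of each. One positive-mode run after chondroitinase trimming can show which sites are occupied and how many sulfates each linker region carries. Count these from the precursor mass, since sulfate mostly survives gentle ionization but falls off in HCD, and check for coeluting lighter forms that could indicate source loss. This covers only the sugars nearest the protein. If whole-chain sulfation at each site becomes important, separate the two glycopeptides after proteolysis and apply the same disaccharide assay to each.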